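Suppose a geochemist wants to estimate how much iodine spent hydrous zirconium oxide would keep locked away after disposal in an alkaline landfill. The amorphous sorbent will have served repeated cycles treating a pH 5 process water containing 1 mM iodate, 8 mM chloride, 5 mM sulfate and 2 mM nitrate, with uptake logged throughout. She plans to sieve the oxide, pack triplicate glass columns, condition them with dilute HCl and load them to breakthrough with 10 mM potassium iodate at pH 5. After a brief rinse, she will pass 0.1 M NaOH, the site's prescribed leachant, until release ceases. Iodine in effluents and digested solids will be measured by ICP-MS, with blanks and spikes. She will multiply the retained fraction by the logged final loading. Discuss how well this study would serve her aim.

The calculation assumes that the fraction retained in a laboratory column also applies to the discarded sorbent. Several parts of the measurement are sound. Sodium hydroxide is harsh, but it is the prescribed leachant, and zirconium oxide dissolves very little in it. Iodine can be lost during digestion or linger in the instrument, but spikes, blanks and analysis of both effluent and solid should reveal serious errors. A brief rinse may leave some dissolved iodate in the pores, although this should be modest beside the sorbed load.

The larger risk lies in how the sample is prepared. Conditioning, saturating and eluting is a procedure suited to ion-exchange resins, whose sites are fairly uniform and return to the same state each cycle. Amorphous hydrous zirconium oxide has sites of differing strength and accessibility, and its structure changes as hydroxyl groups condense with age. Repeated service may let iodate diffuse into fine pores or become enclosed, building a resistant pool that one short loading cannot reproduce.

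The loading solution matters too. Pure 10 mM iodate is ten times the process concentration and omits sulfate, which competes strongly at pH 5 and is in fivefold excess in service. Chloride and nitrate should matter much less. The columns will probably hold far more readily exchangeable iodate than the real waste does. If the resistant pool is a limited amount, dividing it by this inflated loading and multiplying by the smaller logged loading would underestimate retention. Sulfate occupying the strongest sites could instead produce an overestimate. The log records uptake, so it cannot distinguish these possibilities.

As designed, the study risks giving a precise fraction for the wrong material. She should make one change: pack the columns with sorbent that has completed real or faithfully simulated service, omitting acid conditioning and reloading, then leach as planned and report residual iodine per gram directly. Confidence that this change is needed is fairly high, although the size and direction of the original bias remain uncertain.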